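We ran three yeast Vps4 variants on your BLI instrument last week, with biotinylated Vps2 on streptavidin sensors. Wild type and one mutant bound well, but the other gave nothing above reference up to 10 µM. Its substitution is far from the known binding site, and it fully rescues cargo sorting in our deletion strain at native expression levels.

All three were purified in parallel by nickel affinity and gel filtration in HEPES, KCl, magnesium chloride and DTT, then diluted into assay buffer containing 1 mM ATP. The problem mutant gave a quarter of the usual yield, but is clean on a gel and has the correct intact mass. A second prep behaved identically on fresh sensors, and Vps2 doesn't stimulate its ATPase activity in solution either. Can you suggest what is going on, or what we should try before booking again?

My best bet is that the mutant is marginally stable and loses activity during preparation, quite possibly because your purification buffers lack nucleotide. Adding ATP at the assay stage may be too late. Full rescue suggests that it works in cells, while the low yield points to the purified material, which both assays share. A clean gel and correct mass say nothing about folding, and an identical second prep would suffer the same damage. I would hold off booking and work through the following.

1. Split the pellets of all three proteins. Purify half as before and half with 1 mM ADP from lysis through gel filtration, keeping magnesium and everything else identical. Compare yield and basal and stimulated rates with wild type from the same condition. ADP may not help Vps4 and could also alter your well-behaved proteins, so you need both sets. Use Bradford for concentration, since nucleotide absorbs at 280 nm, and keep final ADP low and equal across assays, since it inhibits.
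2. Compare basal ATPase activity with wild type across roughly 0.2 to 5 µM protein. Little activity throughout suggests damaged protein, recovery at high concentration suggests weak assembly, and normal activity points toward the MIT domain.
3. Check the gel filtration traces for void material or a shifted peak, and rerun a thawed aliquot. Compare thermal melts with and without nucleotide. A low or absent transition supports instability and gives you a quick way to screen buffers.
4. If ADP alone does not help, make a gentler prep alongside wild type. Express at 16 to 18 °C and include 0.5 to 1 mM ADP or ATP, magnesium and 10% glycerol from lysis onward. Work cold, concentrate sparingly and assay before freezing.
5. If the protein is folded, consider weakened hexamer assembly. That would reduce both avidity on the sensor and stimulation, while Vta1 and concentration on endosomes could compensate in cells. Try adding Vta1 or lowering the salt, and compare assembly by SEC-MALS with nucleotide.
6. If folding and assembly look normal, test Vps2 binding by pull-down of tagged Vps4 from your rescued strain. Binding there argues for purifying from yeast. Failure, with wild type working, suggests a real defect masked in cells by other ESCRT-III contacts.

Book again once Vps2 stimulation returns, and bring fresh, spun protein from both conditions with matched wild types. Until then, I would say only that this mutant did not bind when purified without nucleotide.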